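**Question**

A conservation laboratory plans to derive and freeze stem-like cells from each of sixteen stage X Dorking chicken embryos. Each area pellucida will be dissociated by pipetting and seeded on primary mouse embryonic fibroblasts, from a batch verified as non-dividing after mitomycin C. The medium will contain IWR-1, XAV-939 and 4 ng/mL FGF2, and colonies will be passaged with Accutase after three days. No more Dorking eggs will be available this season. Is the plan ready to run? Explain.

**Model answer**

Overgrowth by mouse cells might seem the chief danger, but the batch is known not to divide.

The weak point is that a standard partner cell from mammalian work has been assumed to suit a bird. Passing quality control does not show that a partner can keep a given cell undifferentiated. That ability varies with the pairing and the medium, and has to be found by experience.

For this pairing, experience is unfavourable. Most chicken blastoderm cells differentiate on primary mouse fibroblasts despite the two WNT inhibitors. The laboratory should expect cultures from only one or two embryos, losing the rest for the season.

The plan is not ready until STO cells replace the primary fibroblasts. STO gives colonies from most embryos, and does best with both inhibitors, although its advantage has not been explained. It should be treated with 10 µg/mL mitomycin C for two hours, washed, frozen in aliquots, and thawed onto 0.1% gelatin the day before use. FGF2 should stay at 4 ng/mL. Because the evidence is limited to one laboratory and breed, the batch should first be tried on ordinary eggs. The cultures last only several passages, so they should be frozen early and tested for recovery after thawing.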